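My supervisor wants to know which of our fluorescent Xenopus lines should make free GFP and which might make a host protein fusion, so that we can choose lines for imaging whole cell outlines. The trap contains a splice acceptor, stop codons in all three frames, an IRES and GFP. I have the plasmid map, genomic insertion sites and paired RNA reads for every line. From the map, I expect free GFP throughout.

I need the real junctions before predicting proteins. A cryptic acceptor just before GFP could remove both the stops and the IRES while leaving the animals fluorescent.

I will search both orientations for GFP's first bases, require GFP-matching mates, and read upstream until the cassette match ends. Trimming the cassette bases lets me map the host exon. If the stops and IRES are gone, a coding host exon could produce a fusion, so I must check its frame, counting retained cassette bases. An untranslated leader could still give free GFP.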